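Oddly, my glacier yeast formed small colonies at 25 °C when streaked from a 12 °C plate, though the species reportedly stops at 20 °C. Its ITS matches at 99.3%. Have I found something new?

Possibly, but a new species is the less likely explanation. Cells from a cold plate can manage several divisions above their limit, especially in a heavy streak, and published maxima often rest on very few strains. A 99.3% ITS match is compatible with the same species, though it does not exclude a close relative.

The deciding test is whether growth continues. Restreak a single 25 °C colony at 25 °C for three successive passages, using prewarmed plates and a temperature logger beside them, since incubators set near room temperature can be unreliable. Also spot dilutions of the original culture at 12, 20, 22, 25 and 28 °C and follow them for three weeks. Use the medium from the species description, and include the type strain if you can get it.

If growth fades on transfer, it was carryover. If it persists, check the cells under the microscope and sequence ITS from a warm-grown colony to exclude a second organism. The same sequence would mean you have a more heat-tolerant strain, which is worth reporting.

To pursue novelty, sequence the LSU D1/D2 region and compare both markers with type strains. Around 1% divergence in D1/D2 would justify adding TEF1 or RPB2 and physiological tests. Freeze the original in 20% glycerol first, because passaging in the warmth can select for tolerance.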